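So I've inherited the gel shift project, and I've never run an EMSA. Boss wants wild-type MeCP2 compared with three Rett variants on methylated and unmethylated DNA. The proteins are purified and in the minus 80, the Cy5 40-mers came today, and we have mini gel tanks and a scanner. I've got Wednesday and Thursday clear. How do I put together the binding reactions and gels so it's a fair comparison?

Use Wednesday to find the wild-type range and Thursday to compare variants. Anneal the probes if needed, and check protein concentrations together on a Coomassie gel.

Try 20 µl reactions with 2 nM duplex and 0 to 500 nM protein in 20 mM HEPES pH 7.5, 150 mM KCl, 1 mM DTT, 5% glycerol and 0.1 mg/ml BSA. Test poly(dI-dC) at 5 and 25 ng/µl, keeping whichever discriminates methylation better. Incubate for 30 minutes at room temperature.

Run on prerun 6% native polyacrylamide in cold 0.5× TBE at 100 V for about 45 minutes. Skip blue loading dyes, which fluoresce with Cy5.

On Thursday, use fresh aliquots, equalize storage buffer, put both probes on each gel and include wild type in every run. Fit apparent Kd from free probe loss, aiming for three independent titrations.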